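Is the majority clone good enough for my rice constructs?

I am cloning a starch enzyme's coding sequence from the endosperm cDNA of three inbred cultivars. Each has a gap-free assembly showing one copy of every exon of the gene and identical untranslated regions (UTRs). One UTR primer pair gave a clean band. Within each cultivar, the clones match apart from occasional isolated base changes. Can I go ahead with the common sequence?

Clones are samples of the molecules that PCR has multiplied, so a template that amplifies easily gets more than its share of colonies. That becomes misleading when a plant has duplicated first exons with different 5′ UTRs. A forward primer can then favour one coding sequence strongly, even in an inbred line. For cultivars of unknown locus structure, you would use two separate forward primers from the beginning and resolve any conflict in genomic DNA.

Your assemblies already settle that question. Each cultivar has one copy of each exon and the UTRs are identical, so there is no rival copy for your primer to discriminate against. Yes, use the common sequence, and keep your single primer pair.

Trim the vector and primer bases, build a consensus for each cultivar, and compare it with the joined exons from that cultivar's assembly. The isolated changes are most likely reverse transcription, PCR or sequencing errors. Choose a clone that matches the consensus along its whole length, confirm that the reading frame is intact, and make your construct from it.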